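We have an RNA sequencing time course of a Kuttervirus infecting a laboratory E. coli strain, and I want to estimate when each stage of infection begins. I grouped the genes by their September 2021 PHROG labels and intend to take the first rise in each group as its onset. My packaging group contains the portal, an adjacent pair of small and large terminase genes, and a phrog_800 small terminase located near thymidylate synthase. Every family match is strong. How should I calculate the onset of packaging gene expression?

Calculating it from that group could make packaging genes seem to switch on too early, because one member probably makes DNA precursors instead. With a first-rise rule, a single misplaced gene can set the answer. Strong matches offer no protection, since they measure similarity to a family and do not test its name.

Settle the groups before calculating anything.

1. Verify the families with HHblits profiles built against UniRef30, requiring PHROG matches of at least 80% probability and E-values no greater than 1e-4.
2. Look through the whole genome for repeated roles that are usually single. You have two small terminases, and the one adjoining the large subunit takes priority.
3. Run all profiles against pdb70, including those with confident names. Examine hits above 80% probability and below an E-value of 1e-3, and do not transfer a function from one small domain. Expect phrog_800 to match deoxynucleoside kinases.
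4. Inspect the adjacent genes. In Kuttervirus, phrog_800 is typically followed by thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase, which fit a kinase well.
5. If your structures and context agree, relabel it "putative deoxynucleoside kinase" and move it to nucleotide metabolism. Document the original name, release and evidence. If they disagree or are uninformative, mark it uncertain and leave it out of both groups.
6. Confirm that relatives have the same arrangement and that your remaining small terminase fills the packaging role. Finding the same database label in those relatives proves nothing further.

Now apply your onset rule to the corrected groups, plotting each gene separately so you can see which one drives the estimate. The kinase's activity, exact substrate and timing are inferred from computational evidence. Your time course can test whether it is transcribed with its metabolic neighbors, but establishing its activity would take an enzyme assay.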